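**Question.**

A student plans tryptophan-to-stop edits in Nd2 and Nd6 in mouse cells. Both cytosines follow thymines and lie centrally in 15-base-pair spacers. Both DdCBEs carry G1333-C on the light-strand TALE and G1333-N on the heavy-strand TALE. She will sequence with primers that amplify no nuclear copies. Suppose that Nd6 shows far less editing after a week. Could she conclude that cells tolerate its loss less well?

**Model answer.** Nuclear pseudogenes cannot be diluting the signal, because the primers exclude them.

However, one arrangement of a split enzyme is being applied to two targets that may lie on different strands. Such an enzyme can prefer one strand, probably owing to its angle on the helix, so identical construction needn't mean equal opportunity.

Tryptophan stops require editing the noncoding strand. That is the heavy strand for Nd2, but the light strand for Nd6, the only protein gene running the other way. Her layout is known to favour heavy-strand cytosines, so she could mistake inefficient editing for selection.

G1333-C should go on the TALE recognizing the strand opposite the cytosine. For Nd6, she should put it on the heavy-strand TALE, with G1333-N on the light-strand TALE, and compare both orientations in sorted cells after a week. Before interpreting fitness, she should also measure genome-wide mitochondrial off-target editing and, if it is high, reduce expression using a 3′ ribozyme, T2A linkage or both, then recheck the stops.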